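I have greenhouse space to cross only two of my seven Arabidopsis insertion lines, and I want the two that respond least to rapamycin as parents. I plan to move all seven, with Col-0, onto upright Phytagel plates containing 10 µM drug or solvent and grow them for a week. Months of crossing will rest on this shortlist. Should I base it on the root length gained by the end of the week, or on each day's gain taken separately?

I need to record each day's gain and compare it with the same line's gain on solvent that day. On these plates, this dose stops inhibiting wild-type roots after one or two days. By the end of the week Col-0 itself will look almost unaffected, so a line that never responded could be indistinguishable from it. I could end up choosing parents on noise.

At the bench, that means the following.

1. I'll give every line drug and control plates, both with 0.1% DMSO.
2. I'll mark each root tip on the back of the plate at transfer and at the same hour every day.
3. At the end, I'll scan the plates and measure between successive marks. Lengths from the starting mark would carry the early shortfall into later days and blur the recovery.
4. For each line and day, I'll divide mean growth on rapamycin by mean growth on solvent.

Col-0 should dip and then climb back towards 1. I can't assume that the insertion lines will keep the same schedule, so each gets its own curve. Totals are adequate where ratios stay level, or drop and remain low, but they won't serve for a comparison with a reference that recovers.

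Before ranking anything, I must see whether the early dip is deep enough, and consistent enough between independent sowings, to tell the lines apart. If it is, I'll first try a single window for all of them while the drug still acts, probably the first day or two. That would select for a weak early response, which may differ from lasting resistance. To learn how the candidates cope with sustained TOR inhibition, I'll add a dose series of AZD-8055, which works by another mechanism and halves wild-type root growth at about 0.6 µM.

I'm taking the daily measurements, and I'll commit greenhouse space only to lines that separate repeatably from Col-0.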